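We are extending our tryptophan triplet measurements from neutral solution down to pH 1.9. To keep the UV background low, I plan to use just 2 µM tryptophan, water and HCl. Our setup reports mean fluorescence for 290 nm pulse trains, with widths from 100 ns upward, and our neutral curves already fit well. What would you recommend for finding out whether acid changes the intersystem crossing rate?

Change the recipe to include 40 mM HEPES, weighing 0.477 g per 50 mL and acidifying before you fill to the mark. Check its background with a blank.

With HCl alone, expect an upward swing at 0.5–10 µs that shrinks or erases the apparent triplet, which you could mistake for slower intersystem crossing. The swing probably comes from excitation converting dim cations into bright zwitterions. HEPES appears to speed their return enough to remove it, even at pH 1.9.

Begin with a 0–40 mM series at your highest power, confirming that the swing goes and further buffer no longer alters the curve. Next, cover roughly 5–90 kW/cm² at 1% duty cycle, including an oxygen-free run. Fit these together using triplet, radical and slower dark-state components.

Below saturation, calculate kisc = Aλ/(σΦ·τ), where A and λ are the triplet amplitude and relaxation rate, and σΦ is the excitation rate. Use the acidic fluorescence lifetime for τ, because keeping 3 ns could fake up to a threefold decrease. Any protonated triplet lasting only about 26 ns will remain beyond your time resolution.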